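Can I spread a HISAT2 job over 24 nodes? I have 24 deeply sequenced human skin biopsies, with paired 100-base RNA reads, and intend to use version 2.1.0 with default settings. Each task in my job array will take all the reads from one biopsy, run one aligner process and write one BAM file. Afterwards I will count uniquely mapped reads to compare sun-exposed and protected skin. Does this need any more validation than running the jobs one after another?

No, your array is fine as it stands.

Parallel alignment needs care when reads from a single sample are dealt out to separate HISAT2 processes. With data like yours, cutting a sample into about 8–32 parts makes some reads appear unique that would otherwise have several placements. The unique total goes up by 1–2% and secondary alignments go down by up to roughly a tenth, while the alignment rate hardly responds. Those extra unique reads don't demonstrate better mapping, and anyone relying on them would need to keep the sample intact or verify their final result.

In your array, however, each process receives all the reads from its biopsy. It has exactly the input it would have if you ran the jobs in turn, and the other 23 nodes have no influence on it. There is no divided sample to compare with an intact one.

Use the same version, index, options and thread count for every task, apply your normal quality checks, and submit all 24 jobs.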